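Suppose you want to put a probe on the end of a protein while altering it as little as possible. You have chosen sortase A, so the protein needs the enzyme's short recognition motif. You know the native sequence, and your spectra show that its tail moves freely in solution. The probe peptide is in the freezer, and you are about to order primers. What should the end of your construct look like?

First, read the five or so residues that will precede the motif. If they are mostly aspartate and glutamate, insert a glycine after them. You might think a freely moving tail needs no help, but acidic neighbors can leave ligation slow and unfinished. With that glycine and abundant probe, expect near-complete labeling in roughly four hours at room temperature. When speed outweighs native sequence, use ten residues of glycine and serine, and expect nearer half an hour. Few proteins have been examined, so run your own time course.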